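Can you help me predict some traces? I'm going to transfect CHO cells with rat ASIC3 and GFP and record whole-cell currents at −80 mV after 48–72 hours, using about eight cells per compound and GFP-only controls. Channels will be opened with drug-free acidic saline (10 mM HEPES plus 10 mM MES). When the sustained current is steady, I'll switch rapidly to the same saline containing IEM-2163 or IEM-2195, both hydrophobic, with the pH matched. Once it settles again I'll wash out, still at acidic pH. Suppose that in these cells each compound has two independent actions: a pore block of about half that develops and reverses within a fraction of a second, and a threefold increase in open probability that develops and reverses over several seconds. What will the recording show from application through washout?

The telling detail is the separation of timescales. Block arrives and leaves much faster than potentiation, so each solution change will briefly reveal one action before the other catches up. Because they are independent, their effects multiply.

Call the steady sustained inward current 1. On application, it will fall to about 0.5 within a fraction of a second. Over several seconds it will then grow past its starting level and settle at about 1.5, which is half of a threefold increase. On washout, the block will clear while open probability is still high, so the current will jump to nearly 3 before decaying to 1 over several seconds. For a starting current of −100 pA, expect roughly −50, −150, −300 and finally −100 pA, with either compound.

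Could the rapid switch itself produce that dip and rebound? It would need to change the pH or disturb the seal appreciably. Your solutions are pH-matched and well buffered, and washout stays acidic, so there is no fresh proton step to gate the channels. A mechanical blip would be brief and would also appear in your GFP-only cells. It would not halve the current on application, double it on washout and relax over seconds.

With inward current plotted downward, you will see a quick upward notch, a slow descent to a larger plateau, and then a sharp downward tail on washout that gradually returns to the original sustained level.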